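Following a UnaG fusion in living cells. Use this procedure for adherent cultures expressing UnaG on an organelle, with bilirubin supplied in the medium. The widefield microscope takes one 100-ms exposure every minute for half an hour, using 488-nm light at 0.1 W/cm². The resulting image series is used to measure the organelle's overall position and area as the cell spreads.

1. Check the illumination. An oxygen scavenger is needed when hundreds of W/cm² drive single-molecule blinking, because oxygen then shortens events and promotes cell damage. Here the light is thousands of times weaker and totals about three seconds.
2. Keep ordinary aerated imaging medium with bilirubin. Photo-oxidation will be slight, so removing oxygen would only add hypoxia and acid.
3. Close the shutter between frames to keep the dose low.
4. Acquire the series and measure position and area as usual, since neither depends on the photon yield of individual molecules.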